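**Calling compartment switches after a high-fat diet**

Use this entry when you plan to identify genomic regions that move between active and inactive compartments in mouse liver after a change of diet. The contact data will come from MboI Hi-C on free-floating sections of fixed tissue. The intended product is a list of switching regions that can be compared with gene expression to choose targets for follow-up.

A list made in haste from thick sections may confuse digestion problems with effects of diet. Above about 10 µm, MboI cuts these sections poorly, and compartment calls inherit the shortage of informative contacts. The cause is undetermined, but thin sectioning reliably avoids the problem. Steps 2 and 5 matter most.

1. Fix small blocks in 1% paraformaldehyde at 17°C for 4 h, then add glycine to quench. Liver fixed for under 3 h is too soft to cut well.
2. Section at 8–10 µm on a vibratome in ice-cold PBS, for both diets. These sections digest well and last through every step, so do not trade them for the easier handling of 50 µm.
3. Lyse for 20 min on ice in buffer containing 0.2% Tween-20 to permeabilize the cells.
4. Open the chromatin with 1.2% SDS for one full hour at 65°C, since less time worsens digestion. Sequester the SDS with 1% Triton X-100 for 15 min at 37°C.
5. Incubate with MboI overnight at 37°C. De-crosslink a sample and check it on a gel against undigested material. Never substitute a micrococcal nuclease test. Its clear bands indicate suitable fixation, but it also digests 50 µm sections that MboI cannot handle well.
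6. Allow 2 h at 37°C for biotin fill-in and 8 h at 25°C for ligation. These long incubations together improve ligation, seen as a sharp high-molecular-weight band.
7. Stain and microdissect at this point if the question concerns particular cells. For macrophages, take a little over two nuclear profiles per 6 pg of DNA needed, because sectioning divides nuclei.
8. Review the sequencing quality. Whole sections should give roughly two-thirds to nine-tenths valid pairs after deduplication, with liver toward the upper end.

Call compartment switches only from thin-section libraries whose MboI digestion was good.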